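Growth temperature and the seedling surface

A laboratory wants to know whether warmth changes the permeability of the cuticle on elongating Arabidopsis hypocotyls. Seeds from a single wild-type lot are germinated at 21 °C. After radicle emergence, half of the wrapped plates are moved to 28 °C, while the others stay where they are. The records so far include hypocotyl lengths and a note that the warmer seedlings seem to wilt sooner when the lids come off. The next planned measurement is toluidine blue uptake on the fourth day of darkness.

Choose the tissue by asking when the groups could have begun to differ. Where a mutation has been present throughout seed development, a blue seedling leaves that date uncertain. Its barrier may have been faulty in the embryo, or it may have worked then and failed later. Assigning the fault to embryogenesis requires staining full-sized, immature embryos removed from their seeds.

In this experiment, one seed lot supplies both groups, and their temperatures diverge only after germination. The treatment cannot have affected construction of the embryonic cuticle. The ordinary seedling assay is therefore the appropriate test.

Prepare several plates for each temperature, with an extra plate of a known permeable mutant to confirm that the stain works. After stratification, expose the seeds to light for six hours. Wrap the plates and keep them dark for four days in total, making the temperature shift as planned. A spare plate can be opened to check radicle emergence.

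Make up 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20. Let the closed plates reach room temperature so that all are stained under the same conditions. Open each just before use, cover the seedlings with the solution for one minute, drain, and wash gently with water. Avoid pinching the hypocotyls, since wounds admit dye.

Photograph the seedlings beside unstained ones from each temperature. For every plate, note the proportion with colored hypocotyls and the extent of that color. The 21 °C seedlings should show little uptake. Strong staining in that group calls for a check of handling and exposure time before any comparison is made.

Consistently greater uptake at 28 °C indicates that growth in the warmth leaves the hypocotyl more permeable. This conclusion applies to one water-soluble dye. Whether faster water loss explains the wilting would need its own measurement.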